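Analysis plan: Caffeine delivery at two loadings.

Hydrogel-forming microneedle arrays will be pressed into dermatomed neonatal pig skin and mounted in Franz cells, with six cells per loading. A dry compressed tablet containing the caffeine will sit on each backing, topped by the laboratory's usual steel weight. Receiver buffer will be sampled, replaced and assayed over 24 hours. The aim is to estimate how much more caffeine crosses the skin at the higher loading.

Keep the usual weight and compare cumulative delivery in the standard way. Weights become unreliable when the donor is flooded with a liquid such as PEG 400, which must reach the backing but scarcely swells the hydrogel. Needles can then lift out before absorbing skin water, and a rigid open grid clamped over a thin spacer is needed. Here the reservoir is a solid tablet, through which the weight bears directly on the array, so conventional mounting is appropriate.

For each time point, calculate the cumulative amount as the current concentration multiplied by the receiver volume, plus the amounts removed in all earlier samples. Plot every cell separately, and express delivery both as mass and as a percentage of the loading.

The primary result will be the difference in mean mass delivered at 24 hours, with a Welch 95% confidence interval. Verify sink conditions against measured solubility, and record needle swelling and insertion at dismantling as routine. Retain low values unless there is a documented fault, such as a leak.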